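Choosing a fuel for cell-free protein synthesis means comparing candidates in yeast extract. In the usual desalted extract, creatine phosphate beats fructose bisphosphate, but crude extract can reverse the order, probably because it retains molecules needed to use the sugar. Identical treatment can thus leave one candidate much further from its best.

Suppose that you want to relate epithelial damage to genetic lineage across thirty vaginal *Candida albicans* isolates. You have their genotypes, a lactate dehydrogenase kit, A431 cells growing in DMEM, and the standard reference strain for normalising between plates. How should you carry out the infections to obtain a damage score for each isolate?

Again, varied candidates need a common environment, and the handiest one may hold some back.

| Protein synthesis | Damage assay |
|---|---|
| Desalted extract | Serum-free DMEM |
| Creatine phosphate works | The reference causes damage |
| The sugar underperforms | Most isolates filament poorly |
| Crude extract | RPMI-1640 |

Because damage needs hyphae, DMEM could flatten the scores and conceal any lineage differences, despite a successful control.

Infect in serum-free, phenol red-free RPMI-1640, whose suitability is known from experience with these fungi. After overnight serum starvation in RPMI, add one yeast per 100 epithelial cells and incubate for 24 hours. This is enough to distinguish isolates, but pilot a few first, confirming hyphae and reproducible release above uninfected wells.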